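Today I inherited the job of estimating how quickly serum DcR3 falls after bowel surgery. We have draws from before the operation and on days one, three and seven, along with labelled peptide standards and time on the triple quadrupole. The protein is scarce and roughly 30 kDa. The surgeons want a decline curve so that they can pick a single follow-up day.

The tail of that curve is where poor extraction will hurt, because lost DcR3 could look like early disappearance. I need albumin gone and DcR3 still dissolved.

Buffered urea with 50% acetonitrile sounds protective, but it fails twice. Buffer salts push small proteins into the pellet sooner, while 50% leaves too much albumin behind. Urea may help albumin stay there, and the solvent already does the partial denaturing. Water and 60% are what I need.

Per 100 µL of serum, I will add 100 µL of water and 300 µL of acetonitrile, bath-sonicate (10 minutes, 20 °C), centrifuge (12,000 × g, 10 minutes) and vacuum-dry the supernatant. Late draws may need size exclusion too.

Serum carries salt of its own, so I will first screen spare material from 45% to 70%, five points apart, with gels and DcR3 blots of both fractions. My peptide standards cannot see precipitation losses, so recovery requires intact spikes before and after that step. I will fit the decline only once replicates show that it exceeds preparation noise.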